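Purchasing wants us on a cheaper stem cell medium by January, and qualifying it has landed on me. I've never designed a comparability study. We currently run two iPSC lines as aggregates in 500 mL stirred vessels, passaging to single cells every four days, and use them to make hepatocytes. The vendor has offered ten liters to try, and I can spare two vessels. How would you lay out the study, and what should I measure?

Run current and candidate media side by side for five passages, one line at a time, from a shared starting population. Treat the first two passages as adaptation. Ten liters won't cover full daily changes at 500 mL, so use about 200 mL if your vessels allow, or shaken flasks otherwise, reserving two liters for a full-scale passage. Use your production harvest method throughout.

At each passage, record fold expansion, viability, aggregate size, glucose and lactate. If you dissociate by stirring in enzyme, also measure recovery against the total predicted by a well-mixed pre-harvest sample digested without stirring. A new medium can increase lysis at this step, which viability misses because lysed cells go uncounted.

Check OCT4, TRA-1-60 and genomic integrity, including 20q11.21, at the start and end. Most importantly, differentiate both arms, ideally three times, and compare hepatocyte yield, HNF4A, albumin secretion and CYP3A4 activity.

Set acceptance limits beforehand from runs in your current medium, such as recovery within its usual range, expansion within 20% of control and markers above 90%. Allow about three months, and test a second lot before committing.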